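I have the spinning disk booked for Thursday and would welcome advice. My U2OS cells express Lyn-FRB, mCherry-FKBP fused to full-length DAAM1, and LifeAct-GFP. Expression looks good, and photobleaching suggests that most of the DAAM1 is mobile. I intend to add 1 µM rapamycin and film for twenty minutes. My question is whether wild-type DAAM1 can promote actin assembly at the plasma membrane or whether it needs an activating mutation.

Bring latrunculin A on Thursday. DAAM1 can look mostly mobile after bleaching yet barely relocate, apparently because actin keeps hold of it. You could mistake that for autoinhibition.

Co-express blue free FKBP and give one dish rapamycin only. If blue moves while red stays behind, use this plan:

1. Film a baseline, then apply 1 µM rapamycin and 500 nM latrunculin A together.
2. Watch minute by minute for membrane DAAM1 and short-lived actin foci, expecting both at around 15–20 minutes.
3. Then rinse three times over about three minutes with warm medium, omitting latrunculin but keeping 1 µM rapamycin.
4. Film without delay and follow regrowth for tens of minutes.
5. Treat another dish identically without rapamycin.

Measure the outermost micron and the cytoplasm separately and as a ratio. Expect the control to rebuild its interior network from asters, whereas recruited DAAM1 should favor the edge without any mutation. That expectation rests on few cells, so let your control decide. It also applies to recovering cells and does not establish direct polymerization.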